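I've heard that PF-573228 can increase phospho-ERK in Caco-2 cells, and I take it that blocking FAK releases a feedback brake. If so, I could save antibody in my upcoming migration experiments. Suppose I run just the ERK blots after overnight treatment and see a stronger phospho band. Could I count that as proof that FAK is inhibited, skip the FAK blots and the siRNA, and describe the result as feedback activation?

A stronger band arises whenever the balance of ERK phosphorylation and dephosphorylation shifts upward, whatever the drug touched to shift it. The increase itself is real in subconfluent Caco-2 cells in serum at 10 µM, both after an hour and after a day. But released feedback is only one possible reason. The compound might act on a second target at that concentration, and the band would look the same. My shortcut assumes the very thing I'd be claiming to show.

It could mislead me the other way, too. Labs don't all see a rise, and in some systems FAK inhibitors lower phospho-ERK or leave it alone. If my wounded monolayers behaved like that, I'd reject a drug that was doing its job.

So this is what the work needs.

First, I'll set up lysis wells at the same density, serum and dose as my migration wells. I'll collect them at about one hour and at the endpoint, with vehicle partners for both.

Second, I'll probe for FAK-pY397, total FAK, phospho-ERK and total ERK, and compare each phospho-to-total ratio with its vehicle partner. Lower pY397 is my evidence of inhibition. Without that, I sort out the treatment before reading ERK.

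Third, with pY397 down, I'll record which way ERK went. A fall fits the usual pathway at those times. A flat signal could mean buffering, independence from FAK or a change too small to see.

Fourth, if it rises, I'll run a dose series to see whether the rise tracks the loss of pY397, and try an unrelated FAK inhibitor or the siRNA. Agreement would support a FAK-dependent effect, though it wouldn't establish feedback. A rise confined to high doses of this one compound would point toward another target.

I'm ordering both FAK antibodies and leaving the word "feedback" out of the legend.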